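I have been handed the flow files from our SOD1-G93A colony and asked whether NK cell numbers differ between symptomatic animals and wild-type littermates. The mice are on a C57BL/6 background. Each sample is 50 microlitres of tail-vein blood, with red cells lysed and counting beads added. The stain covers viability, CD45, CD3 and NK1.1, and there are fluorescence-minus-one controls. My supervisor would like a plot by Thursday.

My first question is whether anything in these tubes would make the ordinary gate misleading. That can happen in the spinal cord of symptomatic mice of this line, where microglia and CD45-high F4/80+ cells can carry NK1.1, and microglial Klrb1c induction suggests that the expression is real. Reports are mixed, so anyone analysing cord should check by backgating onto CD45 and CX3CR1.

These samples are blood, though. They contain no microglia or cord macrophages, and the problem has not been shown in the circulation. The genotype alone gives me no reason to request a new panel.

I will gate live CD45+ singlets with lymphocyte scatter, select CD3−NK1.1+ events, and place the boundary using the fluorescence-minus-one tube. CD3+NK1.1+ cells stay out of the count. For each mouse, I will calculate:

NK cells per microlitre = (NK events ÷ bead events) × beads added ÷ 50.

Then I will compare genotypes with one point per animal and label the plot "Circulating NK cells." The files I have are enough for Thursday.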